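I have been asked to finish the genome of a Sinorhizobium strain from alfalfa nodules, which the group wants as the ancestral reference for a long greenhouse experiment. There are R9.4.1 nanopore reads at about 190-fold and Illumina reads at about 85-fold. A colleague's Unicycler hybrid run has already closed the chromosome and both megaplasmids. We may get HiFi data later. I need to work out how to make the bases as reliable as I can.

I should run medaka and then NextPolish, however good the assembly already looks. Short reads by themselves tend to leave several dozen errors, probably at places like repeats where they map ambiguously. Medaka can mend those. It also drives the count into the thousands, but mostly through homopolymer indels that short reads fix well, so I can hope to end with a handful.

My order of work is as follows.

1. I will check Illumina depth across all three replicons. Shallow or patchy coverage could let medaka's errors through and cancel the gain.
2. I will keep the Unicycler assembly, since Flye should end up about equally accurate once fully polished.
3. I can run four Racon rounds now, though the gain is tiny. I will not run Racon after medaka.
4. I will run medaka once, matching its model to our basecaller, and label the output as unfinished.
5. I will run four rounds of NextPolish with the Illumina reads, although one is often enough. Four POLCA rounds would be a fair substitute, unlike Pilon or ntEdit. Adding Polypolish afterward is unlikely to help. If the group ends up counting only SNPs, the gain will be smaller, and I will consider Polypolish or POLCA as the finisher instead.

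Support for this recipe is narrow and comes from Salmonella, so I will also finish a copy without medaka. For now, I can inspect every disagreement between the two final versions using both read sets, especially in repeats and homopolymers.

If the HiFi reference arrives, I will mask regions with depth below 40, mapping quality below 40, or a second allele at least 40% as abundant as the first. Then I will align each version with MUMmer, count substitutions and indels separately, and multiply each count by assembly length divided by aligned length. I will treat a gap of a few errors as a tie, because the reference is uncertain too.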